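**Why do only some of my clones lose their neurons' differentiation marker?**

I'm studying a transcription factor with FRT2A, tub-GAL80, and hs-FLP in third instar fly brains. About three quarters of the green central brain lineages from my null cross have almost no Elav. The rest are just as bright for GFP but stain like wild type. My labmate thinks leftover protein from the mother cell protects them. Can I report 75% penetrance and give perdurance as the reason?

**Accepted answer**

You can't yet, because the unaffected lineages may still have a wild-type allele. An intact tub-GAL80 sometimes goes silent in a central brain neuroblast and stays silent in its descendants. The resulting heterozygous clone can be as bright as a real one.

Repeat the experiment with a GAL4-independent marker distal to FRT2A on the GAL80 arm, and score it with the Elav channel hidden. Clones retaining the marker are false. Clones that lose it yet express Elav normally are your candidates for perdurance. An antibody against your factor is less decisive here, since both explanations predict remaining protein. Testing for GAL80 RNA won't help, as both kinds of clone lack it.

Meanwhile, count neuroblast clones per lobe in identically reared siblings that got no heat shock, including lobes with none. Divide by the count per lobe after induction. A ratio near one quarter would make your data compatible with complete penetrance. Heat-shocked larvae without FLP provide a further control that excludes leaky recombination.

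Then report penetrance among verified clones, along with the number rejected.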